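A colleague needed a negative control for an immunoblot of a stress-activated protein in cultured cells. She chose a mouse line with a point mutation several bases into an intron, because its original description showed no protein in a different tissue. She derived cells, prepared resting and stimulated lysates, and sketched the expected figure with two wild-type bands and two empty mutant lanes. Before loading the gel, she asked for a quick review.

Add a validated deletion in the same cell type, and redraw both mutant lanes with a band, possibly a faint one. Her sketch assumes that absence carries over between tissues. This mutation spares every coding exon and may merely weaken the splice donor, so her cells could still make protein, whether stimulated or not. She should run all three genotypes on one membrane and probe for total protein. A band shared by wild type and mutant but missing from the deletion indicates residual protein, in which case the deletion must be her negative control.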